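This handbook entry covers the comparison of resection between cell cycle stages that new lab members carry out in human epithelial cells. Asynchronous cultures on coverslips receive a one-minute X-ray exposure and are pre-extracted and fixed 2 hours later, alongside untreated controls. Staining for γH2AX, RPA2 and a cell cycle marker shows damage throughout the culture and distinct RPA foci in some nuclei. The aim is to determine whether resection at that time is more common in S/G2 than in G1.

Most people would simply compare the two groups on these coverslips, and that is the right approach here. A single fixation becomes misleading when an expressed nuclease such as I-PpoI has been cutting ribosomal DNA for about 4 hours or more. G1 cells then acquire RPA too, possibly because recutting makes the breaks persist, and earlier samples are needed. A one-minute exposure leaves no enzyme behind to renew the damage, so proceed normally.

1. Assign nuclei to G1 or S/G2 before viewing RPA, so that the foci cannot influence classification.
2. Confirm γH2AX induction in each group, because missing RPA is informative only where breaks were made.
3. Set each group's RPA cutoff from the untreated coverslips, because normal replication contributes background in S phase.
4. Divide the number of damaged nuclei above the cutoff by the total damaged nuclei in that group, which allows for unequal group sizes.
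5. Compare these fractions across independent repeats, and state the dose and fixation time, since the conclusion applies to those conditions.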